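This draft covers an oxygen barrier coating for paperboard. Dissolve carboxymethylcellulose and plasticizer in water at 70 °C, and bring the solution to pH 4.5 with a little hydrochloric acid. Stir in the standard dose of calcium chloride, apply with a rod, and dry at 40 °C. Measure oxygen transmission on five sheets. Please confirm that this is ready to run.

The pH is set before the last ingredient goes in, and never read again. A crosslinking salt can shift it, depending on the anion, and near a polymer's pKa even a modest drop removes many of the charges needed for bridging.

Carboxymethylcellulose has a pKa of about 4.4, so only a little over half its carboxyl groups start out ionized. If calcium chloride acidifies it, as it does pectin blends, the coating could underperform and the polymer take the blame.

In pectin films, swapping chloride for equimolar propionate or acetate can improve the oxygen barrier, probably through greater ionization. Those results vary from lab to lab, and for this coating the effect is only a suspicion, so add a pilot:

1. Split one batch in two, and give one portion calcium chloride at the usual concentration.
2. Give the rest 1.68 g anhydrous calcium propionate per gram of anhydrous chloride, or 1.27 g per gram of dihydrate.
3. Record both final pH values, and check that both spread evenly.
4. Coat five sheets each to equal dry thickness, and adopt propionate if transmission is lower at the intended humidity.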